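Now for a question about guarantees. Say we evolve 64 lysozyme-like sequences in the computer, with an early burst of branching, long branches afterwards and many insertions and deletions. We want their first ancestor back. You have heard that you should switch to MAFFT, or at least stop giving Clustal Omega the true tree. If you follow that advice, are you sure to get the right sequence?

No. Expect a better ancestor, with errors still in it. In such simulations, the true tree damages near-root reconstructions with Clustal Omega and PAGAN. Withholding it avoids that loss, at the price of accuracy elsewhere. PRANK benefits from the tree, so let it have it. MAFFT L-INS-i and E-INS-i do best of all at this depth, yet about one position in five still comes out wrong, and they don't rescue the hardest families. For our single-domain example, then, we run L-INS-i and reconstruct the root from the unedited alignment.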